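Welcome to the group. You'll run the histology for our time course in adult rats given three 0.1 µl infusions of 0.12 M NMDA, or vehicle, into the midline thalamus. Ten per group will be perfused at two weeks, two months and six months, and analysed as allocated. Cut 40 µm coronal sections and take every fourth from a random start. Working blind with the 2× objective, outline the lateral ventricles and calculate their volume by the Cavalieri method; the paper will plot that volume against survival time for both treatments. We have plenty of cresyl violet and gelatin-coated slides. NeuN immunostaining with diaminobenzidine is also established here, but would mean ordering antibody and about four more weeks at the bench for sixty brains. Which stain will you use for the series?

The measurement is the area of a cavity at low magnification, so the stain needs only to show where tissue ends. Cresyl violet marks the ependymal lining and surrounding tissue clearly at 2×. The case for NeuN therefore depends on whether something about the lesioned brains would make those outlines misleading.

NMDA lesions replace neurons with glia, and over months the scar may contract or mineralise. Gliosis can obscure a lesion's extent in Nissl sections, whereas NeuN shows neuronal loss sharply, though findings on this advantage vary between laboratories. That would matter if lesion size were an outcome or if misplaced infusions led to exclusion, but animals are analysed as allocated and only ventricular volume is plotted. The infusions are also in the midline thalamus, away from most of the boundary being traced. If thalamic atrophy lets the ventricles expand, that is part of the effect under study, and either stain will record it.

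Lesioned tissue might shrink differently during processing. However, sections dried onto gelatin are largely fixed in area, and their loss of thickness does not enter the Cavalieri estimate, which uses the cutting interval of 160 µm. Enlarged ventricles could leave thin walls that tear or shift, but the extra handling of free-floating immunostaining would, if anything, increase that risk. A visible lesion could reveal the treatment to the tracer, yet NeuN would make it more conspicuous still. Finally, the six-month rats are older and their ventricles may be larger for that reason alone, which the vehicle group at each survival time already accounts for.

None of these considerations gives NeuN an advantage worth an antibody order and four more weeks. The series will be stained with cresyl violet, with high confidence that it will fully support the planned comparison.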